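A tube of thawed enzyme with a trace of a soap-like additive can give a perfectly flat light-scattering record, although almost all the enzyme has precipitated. The clumps formed before recording began, and the additive only stops them from growing. Spinning the tube and measuring what stays dissolved reveals the loss.

I also read that drugged juvenile liver flukes can lie motionless for days and still stain as alive. Stopping movement is easier than killing, so scoring stillness inflates a drug's performance. In both cases, I notice, an easy milestone gets reported as the whole achievement.

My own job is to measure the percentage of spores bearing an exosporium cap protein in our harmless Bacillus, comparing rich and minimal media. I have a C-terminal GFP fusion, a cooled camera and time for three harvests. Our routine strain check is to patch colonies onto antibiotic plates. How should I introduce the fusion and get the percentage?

Patching is my flat record or motionless fluke. It would tell me that the marker had reached a viable spore, and leave expression, maturation and assembly untested. If I took it as proof of labelling, I would count technical blanks as spores without the protein, and perhaps blame the medium.

Unlike those assays, mine needs a change of construct as well as a direct measurement. Plasmid fusions can give many dark spores even when over 99% keep the marker, possibly from unequal partitioning. One chromosomal copy is dimmer but usually labels over 90%. I'll integrate at the amylase gene, keeping the native promoter and ribosome binding site. For each harvest I'll choose 300 spores in brightfield, score them against untagged spores, and report the fluorescent fraction with its standard error.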